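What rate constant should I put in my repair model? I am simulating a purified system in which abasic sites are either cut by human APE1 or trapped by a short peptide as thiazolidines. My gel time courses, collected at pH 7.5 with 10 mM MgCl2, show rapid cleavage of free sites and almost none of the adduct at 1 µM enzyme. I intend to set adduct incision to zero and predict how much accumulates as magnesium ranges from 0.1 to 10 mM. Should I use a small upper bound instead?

Best answer: Neither value will hold across that range. You measured where magnesium suppresses adduct incision. At 0.1 mM MgCl2 and pH 6.8, roughly 20 nM APE1 cuts such an adduct with a half-life on the order of 15–20 minutes. Using zero throughout would exaggerate accumulation at low magnesium, so measure the missing rates.

Compare 20 mM HEPES-NaOH pH 7.5 containing 10 mM MgCl2 with 30 mM HEPES-NaOH pH 6.8 containing 0.1 mM MgCl2. Supplement each with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Then fill in magnesium concentrations at your model's pH, since pH 7.5 also slows incision, though less severely. Correct for EDTA carryover, or your lowest point may contain almost no free metal.

Just before starting, pair 60 fmol of 5′-labelled strand with 200 fmol of complement per 10 µl at 4°C for ten minutes. Thiazolidines revert faster in duplex DNA. Incubate at 30°C with 0.1–600 nM APE1, withdrawing samples at 0, 5, 10, 20, 30 and 40 minutes. Once the rate plateaus, lengthen the incubation. Your model needs that ceiling too, because a step after binding seems to limit the reaction.

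On 20% urea gels, measure the adduct's share of lane signal. Counting product would also count cleaved abasic contaminant. Fit ln(fraction remaining) against time to get slope −k and half-life 0.693/k, treating early and late phases separately.

Check background loss in low magnesium without enzyme, and with enzyme when 10 mM EDTA replaces magnesium. Run abasic and lesion-free duplexes too.

Before assigning excess loss to incision, repeat with a 3′ label. The downstream fragment should retain the peptide and lag behind the abasic product. Reversion followed by cutting would not give that fragment, and this label also exposes exonuclease pausing.

Attach a buffer to every constant. Assume general resistance only if long, enzyme-rich incubations fail in both buffers while the abasic control is cut. My rough figures rest on one short adduct in one sequence, so use your own fits and do not extend them to whole proteins or cells.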